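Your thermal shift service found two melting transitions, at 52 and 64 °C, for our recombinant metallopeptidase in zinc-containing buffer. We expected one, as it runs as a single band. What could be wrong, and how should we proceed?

Quite possibly nothing is wrong. A single gel band shows that you have one polypeptide size, but that chain can still melt in two steps. My best bet is a mixture of zinc-free protein melting at 52 °C and zinc-bound protein at 64 °C. Two domains unfolding separately is the next possibility, followed by a mixture of oligomeric states.

The quickest test is one plate with about 5 µM protein, buffer-exchanged to remove free zinc, and 0, 2.5, 5, 10, 25 and 50 µM added zinc, in triplicate. Include wells with 1 mM EDTA or 1,10-phenanthroline, plus protein-free controls. Use HEPES at pH 7.5 with 150 mM NaCl, avoiding phosphate, citrate and DTT, which compete for zinc.

If zinc grows the upper transition at the expense of the lower, and chelator does the reverse, loading was incomplete. Preincubate with the lowest concentration that gives one transition and confirm activity, since excess zinc often inhibits these enzymes. If both transitions persist in similar proportions, even if one shifts, separate domains are likely and you can simply report both temperatures.

Should the result be unclear, run size exclusion and melt each peak separately, keeping the active fraction. It is also worth running a gel on a sample heated to 55 °C, as peptidases can digest themselves during the scan. If it is still unexplained, check the metal content of a desalted sample by ICP-MS. Some of the protein might hold a metal from the expression host, such as manganese, which can resist both chelator and added zinc.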